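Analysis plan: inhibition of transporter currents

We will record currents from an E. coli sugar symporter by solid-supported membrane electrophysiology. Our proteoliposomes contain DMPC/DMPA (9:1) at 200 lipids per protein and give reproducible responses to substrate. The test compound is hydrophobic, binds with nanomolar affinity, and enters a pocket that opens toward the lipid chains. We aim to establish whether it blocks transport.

The obvious first test is a single tenfold excess in the existing liposomes. We provisionally expect near-control currents from that test, because lipids that support activity can mask inhibition. DMPC/DMPA may demand roughly 30 times more compound than native-like lipids, possibly through poor penetration. That estimate has narrow support, so we will measure the dose requirement ourselves.

The primary analysis will compare DMPC/DMPA with POPE/POPG (4:1) at the same lipid-to-protein ratio. We will dose both suspensions from equimolar to at least a 300-fold excess, preincubate for one hour at room temperature, and normalize each series to its own solvent control, using replicate sensors.

For each dose we will report the maximum membrane mole fraction, R/(R + L), where R and L are inhibitor and lipid molecules per protein. This reaches 60% at 300-fold, so lost current there could reflect aggregation or bilayer damage.

We will not call the compound inactive from DMPC/DMPA alone. Further recordings will use the mixture that preserves uninhibited transport and permits block at a low dose.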